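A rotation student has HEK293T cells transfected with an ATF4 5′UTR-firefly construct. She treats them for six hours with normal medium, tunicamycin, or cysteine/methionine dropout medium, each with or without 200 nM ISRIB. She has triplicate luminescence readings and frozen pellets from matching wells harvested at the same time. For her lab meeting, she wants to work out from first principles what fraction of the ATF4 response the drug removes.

Let U be the unstressed signal, S the stressed signal, and I the stressed signal with drug. Stress adds S − U and the drug removes S − I, so the fraction removed is f = (S − I)/(S − U).

Now consider what produces each signal. Light reflects translation through the ATF4 leader on an artificial transcript. Endogenous ATF4 also depends on its own mRNA supply and degradation. Constant scale factors cancel in f, but factors that change with treatment do not, so the two fractions can agree under one stress and differ under another.

With tunicamycin, both approach one. In dropout medium, the reporter can reach one while the protein is only partly suppressed. The cause is unsettled and the evidence limited, so she must blot her pellets, calculate f for each stress and readout, and quote the blot for ATF4 protein.

Finally, an error e in I shifts f by e/(S − U) in magnitude. Starvation's weak reporter induction therefore magnifies noise. She should examine fold induction first, and distrust f if S − U resembles her triplicate scatter.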